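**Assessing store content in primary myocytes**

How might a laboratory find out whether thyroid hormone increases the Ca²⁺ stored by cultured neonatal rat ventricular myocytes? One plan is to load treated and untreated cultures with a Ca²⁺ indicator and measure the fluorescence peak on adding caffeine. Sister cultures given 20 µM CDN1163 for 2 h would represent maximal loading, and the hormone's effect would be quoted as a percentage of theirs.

A reference compound must be shown to change only amplitude before it is used as though it did. In the HL-1 cell line, 2 h with CDN1163 and Calcium 6 dye produces caffeine responses that are both larger and longer lived. Half-decay, normally a few seconds, nears a minute at the upper doses. It is not yet settled whether primary myocytes share this behavior, so the approach suited to HL-1 cells is a starting point that needs a pilot.

Expose cultures to vehicle and to 1, 5, 20 and 50 µM CDN1163. After 10 s of resting fluorescence, add caffeine and sample every 2 s for 3 min. Define amplitude as peak minus resting signal, and half-decay as the interval from the peak until half that amplitude remains. Comparing peaks alone cannot reveal whether the reference has also changed the time course.

Accept CDN1163 as a clean 100% reference only at a dose that increases amplitude and leaves half-decay close to vehicle. Where it increases both, let it show merely that the preparation responds. In the main experiment, divide hormone-treated amplitudes by those of their own vehicle controls, and present half-decay next to them.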